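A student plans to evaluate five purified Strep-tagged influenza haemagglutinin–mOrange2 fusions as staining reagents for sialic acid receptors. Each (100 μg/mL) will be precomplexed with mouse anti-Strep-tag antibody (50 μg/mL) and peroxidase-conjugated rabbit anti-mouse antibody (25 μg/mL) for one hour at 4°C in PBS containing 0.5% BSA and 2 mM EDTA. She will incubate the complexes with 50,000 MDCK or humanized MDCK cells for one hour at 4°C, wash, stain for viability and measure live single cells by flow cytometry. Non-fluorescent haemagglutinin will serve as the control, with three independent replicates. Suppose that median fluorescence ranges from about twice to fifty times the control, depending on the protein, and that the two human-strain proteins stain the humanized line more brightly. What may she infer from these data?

I'd first check whether anything runs short. Taking a fusion trimer as roughly 300 kDa, 100 μg/mL is about 0.3 μM, against about 0.3 μM anti-Strep antibody and 0.1 μM secondary. Those are sensible proportions for building the multivalent complexes that compensate for weak, roughly millimolar binding at each site. An assumed 100 μL contains about 2 × 10¹³ trimers, or 4 × 10⁸ per cell, far more than a cell surface can hold, so depletion is no concern. An hour is ample for antibody binding at these concentrations, and the cold limits internalisation. Some surfaces may approach saturation, but that would compress differences between the lines. EDTA does no harm because haemagglutinin needs no divalent cations, and the peroxidase plays no part in the readout.

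Her non-fluorescent control essentially measures autofluorescence, so it can't reveal nonspecific sticking by a fluorescent complex. That could matter for a protein at twice background. It is a poor explanation for fiftyfold staining when other proteins with the same tags and antibodies give so little, or for the human-strain proteins favouring the line engineered to display more α2,6-linked sialic acid. Sialidase-treated cells would confirm the dependence, especially for the weakest reagent.

The preparations may also differ in folded fraction, mOrange2 maturation and complex size. Together these could shift brightness severalfold, which prevents ranking intrinsic affinities, but they are part of each reagent's practical performance. They also largely cancel when one preparation is compared across both lines.

She may infer that the fusions work as direct fluorescent stains in this precomplexed format, with performance ranging from marginal to strong. The brighter staining of humanized cells supports the expected α2,6 preference of the two human-strain proteins. She can choose reagents on that basis, without treating the fold values as affinities or receptor counts, or assuming equal performance without the antibodies.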